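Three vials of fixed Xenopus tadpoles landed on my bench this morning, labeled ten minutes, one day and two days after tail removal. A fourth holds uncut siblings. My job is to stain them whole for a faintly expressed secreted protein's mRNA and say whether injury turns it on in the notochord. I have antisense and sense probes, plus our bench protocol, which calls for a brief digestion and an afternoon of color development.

A quick run could have me announcing a burst of induction that never happened. Only the ten-minute notochords are open to reagents. The uncut ones were never opened, and the older stumps have skinned over, so both could stay white while expressing the gene.

The healed tails should therefore set my conditions. I'll give them proteinase K for 15 minutes, make each PBS wash with 0.2% Tween last 10 minutes, and leave them in BM Purple plus levamisole for around 24 hours, unless the sense controls start coloring. First I'll try a few at 10 µg/mL enzyme and room temperature, checking for notochord signal and an undamaged blastema and wound epithelium. That matters because the timings have only narrow, qualitative support.

The ten-minute tails will serve as positives, split between short and long protocols. I'll also snip some of the already fixed siblings. If antisense alone stains their notochords, the message predates injury.

Even then, I won't equate shade with amount. Any apparent change gets checked by probing sections.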